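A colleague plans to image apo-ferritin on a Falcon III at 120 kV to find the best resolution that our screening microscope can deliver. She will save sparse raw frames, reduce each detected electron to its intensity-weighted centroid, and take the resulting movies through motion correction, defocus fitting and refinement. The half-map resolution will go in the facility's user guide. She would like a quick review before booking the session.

The acquisition is sound, but the counting would undersell the microscope. This camera was designed for 300 kV. At 120 kV, about one event in four covers five or more pixels, and centroids lose fine detail for those events. The likely cause is faint charge from backscattered electrons, which would drag the centroid away from where the electron entered.

She should gain-correct and threshold the frames, join connected pixels into events, and sort them by size. Events of one to four pixels can keep their sub-pixel centroids. Every larger event of N pixels should add 1/N to each of those pixels. Choosing its brightest pixel would also beat the centroid, but sharing the count evenly does better at this voltage.

Because most events are unchanged, the whole map gains only about 0.1 Å or less at fixed alignments. Running the entire pipeline on the new counts can raise that to around half an ångström for a complex of this size. She should book the session, change the counting rule, and use those movies from motion correction onward.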